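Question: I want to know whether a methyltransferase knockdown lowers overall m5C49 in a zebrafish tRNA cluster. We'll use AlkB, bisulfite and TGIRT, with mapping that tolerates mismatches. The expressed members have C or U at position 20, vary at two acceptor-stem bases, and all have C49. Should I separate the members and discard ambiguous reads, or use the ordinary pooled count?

Best answer: When related molecules are counted together, misreading one can create a signal that gets attributed to another. This matters if they differ at the position being scored.

Your cluster may well show the effect at position 20. A modified U there, probably acp3U, survives AlkB and often reads as C after TGIRT, producing apparent methylation that a dilution correction would worsen.

But you are scoring position 49, where every member encodes C. A miscall at 20 doesn't change the base read at 49, and the read still maps to the same cluster.

Use the pooled count. Calculate C/(C+T) at 49 for each replicate, check conversion as you normally would, and compare knockdown with control. Separating members would cost reads without improving your answer about overall m5C49.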